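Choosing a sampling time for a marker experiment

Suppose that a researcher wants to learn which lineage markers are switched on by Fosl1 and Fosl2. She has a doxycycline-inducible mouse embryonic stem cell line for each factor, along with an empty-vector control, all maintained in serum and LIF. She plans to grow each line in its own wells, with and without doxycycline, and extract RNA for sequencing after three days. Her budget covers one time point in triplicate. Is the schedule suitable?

The schedule suits the question. Waiting three days is costly in a different setting, the pooled screen intended to discover as many differentiation drivers as possible. In mouse embryonic stem cells in serum and LIF, many potent factors alter expression within a day, and some then become scarce as their cells grow less and die more than their neighbours. Such a screen finds more hits with its main harvest at about 24 hours.

Here, however, the factors have already been chosen, and both are slower to act on the genes of interest. Fosl1 and Fosl2 noticeably activate lineage markers by day 3 rather than day 1. Spending the only time point on the first day would risk missing the very response she wants to describe. Each line also has its own wells, so other lines cannot crowd it out of the sample.

She should compare induced with uninduced cells for each factor, using the empty-vector line to identify changes caused by doxycycline alone. She can go ahead and extract the RNA on day 3 as planned.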